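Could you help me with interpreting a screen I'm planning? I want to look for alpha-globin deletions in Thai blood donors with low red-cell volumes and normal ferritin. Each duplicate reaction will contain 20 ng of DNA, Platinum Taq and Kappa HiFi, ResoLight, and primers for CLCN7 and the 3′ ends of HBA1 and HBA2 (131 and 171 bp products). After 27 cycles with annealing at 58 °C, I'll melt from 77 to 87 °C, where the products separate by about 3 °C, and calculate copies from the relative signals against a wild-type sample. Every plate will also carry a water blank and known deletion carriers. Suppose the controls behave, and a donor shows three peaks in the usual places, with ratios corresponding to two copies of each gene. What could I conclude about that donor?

Let's imagine that we reported this donor as having no deletion, every control looked fine, and we were wrong. The controls show that the reaction measures ratios correctly, so we need a genotype that preserves those ratios.

One candidate is a deletion balanced by a gain. The −α3.7 chromosome lacks the HBA2 3′ end, while the reciprocal anti-3.7 triplication carries an extra one, so a donor with both would read as two plus two. The deletion is common in Thailand, but triplications occur in roughly one percent of people, so we would miss only a small fraction of carriers. Such a donor also has four working genes, which wouldn't explain small red cells.

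We could also lose the reference along with the targets. CLCN7 lies a little over a megabase from the globin genes on 16p, so a large deletion could halve all three and leave the ratios intact. Those deletions are very rare, often affect development, and are especially unlikely in healthy donors. The usual Southeast Asian, Thai and Filipino deletions leave CLCN7 alone, so we would see them.

The much likelier mistake comes afterwards, if we turn "four copies" into "no thalassaemia". Hb Constant Spring and Hb Paksé are stop-codon substitutions that leave HBA2 in place, and we can't rely on this melt to reveal them. HbE and beta-thalassaemia trait are invisible too. Since we selected Thai donors with microcytosis and normal ferritin, these should account for many of our four-copy results.

So we can conclude that the donor has normal dosage at both sites and very probably carries none of the common alpha-globin deletions. We should report "no deletion detected", leaving the microcytosis unexplained. To find its cause, we would run HPLC or capillary electrophoresis for HbE and HbA2, then genotype for Constant Spring and Paksé.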